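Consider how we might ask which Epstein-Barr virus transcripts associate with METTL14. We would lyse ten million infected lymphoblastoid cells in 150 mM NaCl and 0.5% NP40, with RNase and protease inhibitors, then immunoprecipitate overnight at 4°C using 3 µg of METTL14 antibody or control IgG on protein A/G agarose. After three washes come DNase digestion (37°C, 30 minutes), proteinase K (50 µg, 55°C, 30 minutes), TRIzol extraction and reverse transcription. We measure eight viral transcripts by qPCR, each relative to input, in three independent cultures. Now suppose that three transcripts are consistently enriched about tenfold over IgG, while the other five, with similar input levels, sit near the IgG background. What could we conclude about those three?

Viral DNA deserves a look because these cells carry multiple EBV episomes. If METTL14 brought down chromatin, that DNA would be missing from the IgG sample and would not cancel. However, mild lysis leaves much chromatin behind, and DNase and TRIzol each remove most of the remainder. To explain tenfold enrichment, surviving DNA would have to dominate the cDNA signal at three loci while sparing five on the same genome. That is unlikely, and a reaction without reverse transcriptase would readily check it.

Abundance and stickiness are also poor explanations. Binding to agarose should largely cancel against IgG, and the five similarly abundant transcripts show that the antibody does not simply collect RNA indiscriminately. IgG cannot cancel exchange of RNA partners during an overnight incubation without crosslinking, although such binding would still reflect selectivity of the recovered complexes.

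Assuming a specific antibody, the three transcripts associate selectively and reproducibly with METTL14-containing complexes under these native conditions. Direct contact in intact cells and m6A modification are separate claims that this experiment does not test.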